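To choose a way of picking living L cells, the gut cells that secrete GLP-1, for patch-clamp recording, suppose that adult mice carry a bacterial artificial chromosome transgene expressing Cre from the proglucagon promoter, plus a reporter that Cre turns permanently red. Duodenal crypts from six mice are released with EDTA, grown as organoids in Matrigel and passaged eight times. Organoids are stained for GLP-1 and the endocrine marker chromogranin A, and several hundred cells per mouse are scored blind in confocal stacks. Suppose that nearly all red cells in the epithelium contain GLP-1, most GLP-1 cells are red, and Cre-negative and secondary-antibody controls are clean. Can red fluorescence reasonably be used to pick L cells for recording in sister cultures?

Permanent labelling records that a cell or its ancestor once expressed Cre, which need not mean that it makes GLP-1 now. Transient expression in a stem cell, or ectopic activity of the transgene, could produce red descendants of other types, and eight passages would give such clones time to expand. That would appear as many red cells without GLP-1. Instead, nearly all contain the hormone after those passages, with blind scoring across six mice. The clean controls also argue against reporter leak and nonspecific secondary binding.

Crypt isolation and passaging discard the original mature L cells, and duodenum has relatively few to begin with. Stem cells generate new ones in culture, however, and these are the cells that were scored. Some remain unlabelled, as expected if recombination is incomplete or the red protein takes time to accumulate. For picking, the important quantity is the chance that a chosen red cell is an L cell, which is high. Since most GLP-1 cells are red, the selection is also unlikely to represent only a narrow subset.

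Old cells are shed into the closed organoid lumen, where they can retain red protein and mix with autofluorescent debris. Opening the organoids could release this material, but shrunken cells and fragments are readily distinguished from intact epithelial cells under patching optics, and they do not give stable recordings with a normal membrane potential. They are unlikely to enter the data.

The remaining step is from fixed specimens to living sister cultures. These share the same genotype, source and culture history, and the reporter fluoresces without staining, so there is little reason for its relationship with GLP-1 to change. The presence of other hormones in some red cells would not undermine their identity, because duodenal L cells normally make several.

Red fluorescence can be used with good confidence to pick L cells in the sister cultures. The validation measures the property on which selection depends, and recording can go ahead as planned.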